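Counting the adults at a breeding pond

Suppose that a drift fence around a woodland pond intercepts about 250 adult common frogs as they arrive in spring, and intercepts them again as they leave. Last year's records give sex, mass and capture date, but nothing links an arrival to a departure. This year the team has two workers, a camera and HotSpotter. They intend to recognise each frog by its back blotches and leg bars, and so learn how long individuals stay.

Photograph each frog under shallow water, held in a standard pose. A blotted, sitting frog folds much of its leg pattern out of sight. Even in shade, its muscles and skin bumps cast shadows, which obscure pigment and give the software false features to match. Submersion removes most of this shadow and gloss, while restraint exposes the same markings at every capture.

Rinse the animal separately, and fill a plain tub with enough clean, amphibian-safe water to cover it. One worker holds the ankles, keeping clear of the shin bars, and briefly submerges the frog back upwards. The legs are eased backwards, never twisted or fully straightened. Once the water is still, the other worker photographs the whole animal square to its back, under an umbrella and without flash. Change water that collects bubbles or debris. In the software, select the body and legs together and orient every image alike.

The supporting evidence is narrow and comes from indoor work on another species. Query verified recaptures against a full-sized catalogue, and calculate the fraction whose true match ranks worse than 1, 10 and 20. These fractions show how many candidates need inspecting by eye.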